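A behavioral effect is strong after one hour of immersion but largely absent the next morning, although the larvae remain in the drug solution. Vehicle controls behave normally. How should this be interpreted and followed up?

My first suspicion is that exposure has fallen overnight, with tolerance a close second. Remaining in the solution doesn't guarantee a constant dose, because drug can degrade, stick to plastic or be metabolized. By 6 to 7 dpf, zebrafish have working livers and kidneys, and tissue levels may peak early and fall even in a stable bath. This doesn't hold for every drug or setup, so check yours.

The quickest test is a swap the next morning. Put naive, age-matched larvae into the overnight solution, and give the overnight larvae fresh drug. Include naive larvae in fresh drug and vehicle controls, handle them all identically, and record after one hour.

If the old solution fails on naive fish and fresh drug restores the effect, the bath has lost activity. Renew it more often, increase the volume per larva, and try glass or light protection. If the old solution works but pretreated fish ignore fresh drug, the larvae have adapted. Measure tissue and bath concentrations at one hour and overnight: falling tissue levels in a stable bath suggest increased clearance or reduced uptake, while steady levels support tolerance. A shifted concentration response curve and recovery after washout would strengthen that case.

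If even fresh drug fails on naive fish that morning, suspect time of day or developmental stage, and stagger dosing so that all groups are recorded together. Check touch responses and heartbeat too, since toxicity can mask a stimulant effect. Until this is resolved, use the one-hour result and describe it as an acute effect.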